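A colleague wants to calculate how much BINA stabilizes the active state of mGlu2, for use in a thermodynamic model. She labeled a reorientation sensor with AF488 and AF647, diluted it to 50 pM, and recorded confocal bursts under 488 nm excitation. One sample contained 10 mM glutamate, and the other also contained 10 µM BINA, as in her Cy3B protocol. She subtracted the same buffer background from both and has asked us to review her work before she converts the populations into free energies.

The BINA sample should be recorded again at 1 µM first. BINA adds fluorescent background at 488 nm, so the dose that suited Cy3B can obscure AF488 bursts. Her buffer blank misses this light, and leftover donor background lowers apparent FRET. Misassigned bursts would then enter her model as a drug effect. Better subtraction cannot restore bursts that were never detected.

She should keep 10 mM glutamate, with which 1 µM BINA still gives full reorientation, and use a tenfold weaker stock to preserve the solvent fraction. Each condition needs its own protein-free blank, with a rate well below the burst-search threshold. In each channel, she should subtract background rate × burst duration from the raw counts.

The background evidence is qualitative and comes from one setup, so her blanks matter. She should also confirm that both doses give matching active fractions on her Cy3B reorientation sensor. For a two-state model, she can then calculate ΔG = −RT ln[f/(1 − f)] from each active fraction f and subtract the glutamate-only value from the value with BINA.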